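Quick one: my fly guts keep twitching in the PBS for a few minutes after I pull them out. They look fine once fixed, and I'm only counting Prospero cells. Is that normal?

Yes, that's completely normal. The gut is wrapped in visceral muscle that contracts without input from the brain, so it carries on twitching for a while in PBS. It just means the tissue is still alive, and it won't change your Prospero counts.

There's no need to wait for the movement to stop, as the fixative takes care of that. If it makes handling awkward, dissect in cold PBS and keep the collected guts on ice. Otherwise, carry on as you are, getting each batch into fixative within about 20 to 30 minutes. When counting, compare the same midgut region in every fly, because enteroendocrine cell density varies along the length.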